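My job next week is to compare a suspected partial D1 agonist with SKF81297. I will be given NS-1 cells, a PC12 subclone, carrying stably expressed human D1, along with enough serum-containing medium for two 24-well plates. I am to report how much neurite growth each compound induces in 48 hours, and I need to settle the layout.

Plain vehicle won't give me resting cells. Their own dopamine switches on D1, so they grow neurites unaided. I need 10 µM reserpine in compound and vehicle wells alike to deplete it. The receptor stays usable, and 10 µM SKF81297 brings growth back within my 48 hours.

I can grow and plate them in 10 µM haloperidol, rinsing carefully the next day since residue might dampen the responses. Sprouting still occurs once it is gone. I will therefore score both compounds in reserpine, against reserpine alone.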